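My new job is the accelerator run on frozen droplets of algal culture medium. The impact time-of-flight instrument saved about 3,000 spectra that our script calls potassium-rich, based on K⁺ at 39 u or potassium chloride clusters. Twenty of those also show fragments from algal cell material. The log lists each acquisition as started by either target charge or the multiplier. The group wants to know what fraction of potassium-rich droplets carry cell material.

I need to know whether a cell-bearing droplet could earn the potassium label in both modes. If arriving K⁺ starts acquisition, that line may be missing. Briny droplets would still pass on their chloride clusters, while cell-bearing ones with weak clusters would vanish from the class. Then 20/3,000 would be too small, however clean the spectra.

That is only a guess for this instrument. I will inspect where multiplier-started records begin, truncate charge-started ones to match, and rerun the script. I will also search rejected multiplier-started records for algal fragments. If recognition is equally good in both modes, I can pool everything.

Otherwise I will cross-tabulate droplet type and mode. With a charge-started share f, finding all twenty there has chance probability f^20, and finding most calls for the binomial tail. A strong association means using only charge-started records for both counts, giving k/N with an exact binomial interval. The pooled value becomes my low estimate. I am assuming both droplet types trigger on charge equally often, and I should say so.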